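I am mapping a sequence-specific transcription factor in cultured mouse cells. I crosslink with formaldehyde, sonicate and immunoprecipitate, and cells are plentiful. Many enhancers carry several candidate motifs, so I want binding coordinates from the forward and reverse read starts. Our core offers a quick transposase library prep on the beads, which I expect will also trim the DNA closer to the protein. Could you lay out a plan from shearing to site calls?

Make these libraries by ligating adapters to the sonicated ends. A sonicated fragment is recovered because it spans the crosslink, so its forward 5′ end lies left of the site and its reverse end lies right. Your coordinates depend on that order.

On-bead Tn5 tagmentation puts both strands' ends on both sides, probably because Tn5 holds cut pieces together through the washes. It can also favor longer fragments and adds sequence bias, so expect poorer resolution. Extra enzyme does little, and the 9 bp duplication correction cannot separate the strands again.

1. Sonicate every sample consistently toward short fragments, since these breaks set the resolution.
2. After immunoprecipitation, elute, reverse the crosslinks and purify the DNA.
3. End-repair, A-tail, attach adapters with T4 DNA ligase and index by PCR.
4. Remove adapter dimers without losing short inserts, using a gel if needed. Sequence paired-end to measure insert sizes.
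5. In a pilot, plot each strand's 5′ ends around strong, isolated motifs. Use both 200 bp and 2 kb windows, because the narrow view hides shoulders. Expect broad forward-left and reverse-right lobes, up to about one insert length apart.
6. Subtract background and calculate (forward ends left of the motif + reverse ends right of it)/(all ends in the window). Clean separation gives nearly 1, and complete mixing gives 0.5.
7. Measure the lobe separation d. Move forward ends right by d/2 and reverse ends left by d/2, smooth, and take the summit.
8. Set a motif assignment tolerance from summit-to-motif distances and replicate agreement. Report candidates closer together than that as unresolved.

The evidence against tagmentation here covers few factors, so let the pilot establish your own precision. If your enhancers demand near-base resolution, you will need a method such as ChIP-exo.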